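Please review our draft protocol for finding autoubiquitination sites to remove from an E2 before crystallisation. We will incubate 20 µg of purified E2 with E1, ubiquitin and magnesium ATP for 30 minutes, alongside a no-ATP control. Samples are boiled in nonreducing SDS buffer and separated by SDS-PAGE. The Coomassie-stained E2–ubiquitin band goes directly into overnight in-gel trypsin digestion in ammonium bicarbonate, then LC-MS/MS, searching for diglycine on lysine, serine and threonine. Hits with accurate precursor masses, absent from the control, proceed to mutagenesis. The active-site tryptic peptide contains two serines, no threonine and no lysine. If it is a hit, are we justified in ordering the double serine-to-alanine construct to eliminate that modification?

I need to work out what is in that band. Twenty micrograms of a roughly 20 kDa E2 is about a nanomole. E1 loads the catalytic cysteine within seconds to minutes, while autoubiquitination is usually slower, so after 30 minutes much of the conjugate should be the normal thioester. Brief boiling without reductant leaves much of that intact, and the protocol has no reduction step before digestion.

Trypsin would then leave diglycine on the cysteine, adding 114.043 Da, exactly as it would on either serine of the same peptide. Could the overnight incubation remove it? Thioesters do hydrolyse near pH 8. I don't know this one's half-life, but if I guess two hours, sixteen hours leaves about 0.4%. Starting from a few hundred picomoles, that is around a picomole, ample for an instrument that detects femtomoles. Even extensive hydrolysis could therefore leave a convincing hit.

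The search doesn't allow diglycine on cysteine, and this peptide has no lysine or threonine, so the software would place it on serine. Precursor accuracy cannot distinguish these isomers. The no-ATP control doesn't help either, since thioester formation also requires ATP. Fragment ions might locate the group, but acyl transfer during digestion could put it on a serine that was unmodified in the intact protein. I can dismiss the iodoacetamide artefact of the same mass, as none is used.

A real serine ester remains possible, and chemistry can distinguish it, because DTT cleaves thioesters while largely sparing oxyesters near neutral pH. I would split the reaction, treat half with DTT at neutral pH before the gel, and map whatever conjugate survives, allowing diglycine on cysteine in the search.

As drafted, a hit would not justify the double mutant, because there is a substantial risk that it is just the catalytic intermediate misassigned. I would hold the order until a DTT-resistant modification is localised to serine.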